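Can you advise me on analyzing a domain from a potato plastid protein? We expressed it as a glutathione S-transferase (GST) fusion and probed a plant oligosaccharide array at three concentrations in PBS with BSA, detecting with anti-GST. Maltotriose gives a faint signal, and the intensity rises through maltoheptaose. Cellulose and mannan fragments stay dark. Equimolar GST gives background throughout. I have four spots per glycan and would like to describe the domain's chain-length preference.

Dismissing the maltodextrin series as a tag artifact would throw away your main finding. That artifact arises with maltose-binding protein fusions, whose tag binds these very sugars and can remain on them in 10 mM maltose. Those fusions call for 10 mM maltotriose during binding and 1 mM in the washes. Your tag is GST, which has no maltodextrin-binding site, and its control is blank. Adding maltotriose would only risk competing away the interaction you want to measure.

You can analyze the scans you have in the ordinary way.

1. Inspect the images and flag spots affected by dust, smearing or poor printing. Exclude saturated readings from quantitative comparisons, because they flatten differences between good ligands.
2. Subtract the local background from each spot, then calculate the mean and standard deviation of the four replicates.
3. Call a glycan positive when all its replicates stand clearly above both the buffer spots and the corresponding GST control spots.
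4. Plot mean signal against chain length separately for each protein concentration. Compare glycans printed at the same concentration and with the same linker wherever possible.
5. Check that the signals grow with protein concentration and that their order stays consistent. The lowest concentration that gives clear signals usually separates the stronger ligands best.
6. If the trend holds, report that the domain binds malto-oligosaccharides and favors the longer chains among those tested. Show the GST control and the dark cellulose and mannan spots beside that plot.

Describe the outcome as a relative preference on the array. Spot intensity also depends on ligand density and accessibility, and GST forms dimers that can add avidity, so these values are not solution affinities. If you need a Kd for each chain length, follow up with a solution measurement such as isothermal titration calorimetry.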